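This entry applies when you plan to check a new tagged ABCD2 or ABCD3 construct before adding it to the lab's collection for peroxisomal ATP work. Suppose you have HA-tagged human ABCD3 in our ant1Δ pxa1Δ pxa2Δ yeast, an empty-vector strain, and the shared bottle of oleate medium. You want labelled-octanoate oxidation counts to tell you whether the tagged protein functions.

The oleate bottle is the item to replace. Even untagged ABCD3, like ABCD2, gives no significant oxidation gain in this host after oleate growth, so you could blame a harmless tag.

1. Prepare 2% ethanol medium without oleate or Tween 80, because ethanol growth reveals both transporters. Include 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6 and supplements.
2. Grow tagged, untagged and empty-vector strains in it overnight at 28°C, so that only the plasmid differs.
3. Wash and resuspend to OD600 1 in 9 g/L NaCl to equalise cell input.
4. Dilute tenfold into saline with 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. Incubate for one hour at 28°C, sealed to retain CO₂.
5. Stop with perchloric acid and trap CO₂ in NaOH overnight. Total the CO₂ and acid-soluble counts, since both are oxidation products.
6. Accept the tagged construct if it beats empty vector. Otherwise, check its expression and peroxisomal targeting.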